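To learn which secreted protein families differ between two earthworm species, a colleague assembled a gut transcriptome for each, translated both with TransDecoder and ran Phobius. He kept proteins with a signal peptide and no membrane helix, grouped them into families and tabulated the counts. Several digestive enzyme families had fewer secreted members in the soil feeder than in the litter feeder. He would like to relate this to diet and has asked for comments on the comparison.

The family counts are not ready to interpret, because the filter may have discarded real secreted enzymes. TransDecoder sometimes picks a start too far upstream, or translates from the transcript's edge when no in-frame stop intervenes. The signal peptide then sits behind residues that do not belong to the protein, and Phobius can read it as a transmembrane helix. This need not happen equally in the two assemblies, so it could mimic a dietary difference.

He should treat both species identically, as follows.

1. Obtain Phobius calls for every ORF, whether labeled complete or 5′-partial.
2. Pull out those lacking a signal peptide but having a helix that starts in roughly the first 70 residues.
3. Cut each back to the methionine nearest the helix on its upstream side, and log the cut. List sequences without such a methionine as unresolved.
4. Submit the shortened sequences to Phobius, keeping a revised start only where it yields a signal peptide.
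5. Pool these with the first-pass positives, and only afterward exclude proteins that still have helices.
6. Rebuild the family table, showing rescued members separately.

For each species, the estimated loss is rescued / (rescued + first-pass positives). There is no established recovery or error rate to assume, and the window is only a first guess. He should plot the rescued fraction by original helix position and widen the search if it remains high near the limit.

A shortened membrane anchor can masquerade as a signal peptide, especially in a search across all proteins. In the families behind his argument, he should verify that homologs start near the chosen methionine, that the removed stretch is unconserved, and that another predictor supports the cleavage site. Differences that survive are worth pursuing, once he has checked that they do not reflect transcripts missing their 5′ ends.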